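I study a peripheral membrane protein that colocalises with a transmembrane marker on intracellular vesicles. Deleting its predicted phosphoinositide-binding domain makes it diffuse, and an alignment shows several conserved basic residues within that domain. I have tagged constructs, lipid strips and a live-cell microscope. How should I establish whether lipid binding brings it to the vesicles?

The customary experiment mutates those basic residues together and blames any dispersal on lipids, but some of them may support association with a protein. Losing both activities can make a minor lipid contribution look essential, even when expression and folding are normal. In the TKS5 PX domain, for instance, R42 supports lipid binding, whereas R93 supports MT1-MMP association and matters far more for endosomal recruitment.

Your priority is therefore to substitute one residue at a time. Assay each variant for lipid binding and for co-immunoprecipitation with vesicle proteins, including your marker. Do this with the whole protein and the domain alone, and select variants that lose only one activity.

Next, quantify their intensity in segmented vesicles, holding construct and partner expression steady. Cross-check by acutely depleting the lipid while filming wild type, and by deleting the partner's cytosolic tail in cells without the endogenous partner.

Credit each input when its mutant and independent perturbation agree. If the activities cannot be separated, the mutants show only that recruitment needs an intact domain.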